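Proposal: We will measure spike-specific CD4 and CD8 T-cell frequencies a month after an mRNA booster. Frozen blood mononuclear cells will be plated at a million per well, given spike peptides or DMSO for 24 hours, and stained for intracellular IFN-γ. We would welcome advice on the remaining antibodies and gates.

Review: One signal will decide which cells count as specific, and a marker that is exclusive in one setting often includes other populations in another. In young fly larvae, a genetic driver used for surface glia also labels deeper glia, whose contributions may then be misassigned.

Here the setting is the long culture. By 24 hours, IFN-γ from true responders triggers MAIT, γδ and NK cells, which can become most of the producers and inflate your frequencies. DMSO wells lack this trigger, and bystanders also raise CD69, so neither subtraction nor a CD69 gate corrects it.

Please gate live, single CD3+ lymphocytes, remove TCRγδ+ cells and Vα7.2+CD161-high MAIT cells, and only then gate CD4, CD8 and IFN-γ. Alternatively, stimulate for about eight hours.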